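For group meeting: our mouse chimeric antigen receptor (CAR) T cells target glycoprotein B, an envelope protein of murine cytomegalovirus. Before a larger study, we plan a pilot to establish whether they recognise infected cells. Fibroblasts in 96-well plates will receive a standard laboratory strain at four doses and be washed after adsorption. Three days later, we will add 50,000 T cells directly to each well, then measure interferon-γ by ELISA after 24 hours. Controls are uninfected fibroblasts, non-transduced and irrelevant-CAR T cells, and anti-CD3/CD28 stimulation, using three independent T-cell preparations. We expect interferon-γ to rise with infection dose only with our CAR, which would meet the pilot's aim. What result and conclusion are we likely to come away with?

Your controls cover several ways of getting a misleading signal. Infection can induce cytokines that stimulate T cells regardless of specificity, but the non-transduced and irrelevant-CAR cells would reveal that. Uninfected fibroblasts will expose tonic CAR signalling, and anti-CD3/CD28 shows that each preparation can respond. The virus also interferes with MHC class I presentation, but a CAR doesn't need it. It may destroy much of the monolayer at high doses, which could flatten the top of your curve, though four doses give you some room.

The virus also makes more virus. Your wash removes the inoculum, but three days allows productive replication, and you then add T cells directly to the accumulated medium. Because glycoprotein B is an envelope protein, that medium should contain your antigen on virions and membrane debris, in amounts that tend to rise with infection dose. Particles bearing many copies can cross-link a CAR, particularly once they stick to plastic or to neighbouring cells. They could also occupy the CAR and dampen its response to cells.

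Would any control distinguish this from recognition of infected cells? Uninfected wells contain neither source of antigen, and the control T cells recognise neither. Three preparations would simply reproduce the ambiguity. Infected fibroblasts may well display enough surface glycoprotein B to activate your cells, but the ELISA cannot tell you where the stimulus was, and that matters if the larger study depends on T cells engaging infected cells.

You are therefore likely to see a CAR-specific rise in interferon-γ, perhaps levelling off or falling at the highest dose. It would show that your cells respond to something in infected cultures, presumably glycoprotein B, while leaving the pilot's question open.

I would run it with two changes. First, collect the day-three medium and gently wash the monolayers just before adding T cells in fresh medium. Second, since virus release will continue, put that medium, cleared of cells, onto uninfected fibroblasts and add T cells immediately. Compare this arm with the washed infected wells at about six hours, before newly infected cells should make appreciable glycoprotein B. A strong response to washed infected cells with little response to transferred medium would justify concluding that your CAR recognises infected cells.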